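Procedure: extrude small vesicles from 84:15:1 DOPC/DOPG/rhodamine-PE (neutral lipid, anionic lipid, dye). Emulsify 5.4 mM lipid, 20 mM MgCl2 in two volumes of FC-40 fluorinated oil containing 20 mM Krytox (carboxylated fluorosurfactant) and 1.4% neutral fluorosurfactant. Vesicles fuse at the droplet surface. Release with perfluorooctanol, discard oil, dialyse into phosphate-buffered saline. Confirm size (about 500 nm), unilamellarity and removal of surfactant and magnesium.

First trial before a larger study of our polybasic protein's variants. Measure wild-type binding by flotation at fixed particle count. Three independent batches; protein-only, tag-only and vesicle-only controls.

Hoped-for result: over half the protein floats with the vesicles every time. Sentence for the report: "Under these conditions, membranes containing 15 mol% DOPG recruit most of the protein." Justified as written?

Let's start with whether the protein could float for the wrong reason. The protein-only control covers material that rises without membranes, the tag-only control covers binding through the tag, and the vesicle-only control covers background from the dye. Rhodamine-PE is itself anionic, but it adds only about one charge for every fifteen from DOPG. Fixed particle count, with size and unilamellarity confirmed, should keep membrane area comparable.

Leftover Krytox would add negative charge and attract a polybasic protein, while leftover magnesium would screen the lipid. You're confirming that both are removed, so neither should be acting in the binding assay.

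But what might they take with them when they leave? Magnesium bridges the Krytox carboxylates to anionic lipid, which is how the vesicles are drawn to the droplet surface. Krytox can also pair with charged molecules and carry them into fluorinated oil. Each millilitre of aqueous phase holds 5.4 µmol of lipid, including about 0.8 µmol of DOPG, and meets 40 µmol of Krytox. That's roughly fifty Krytox molecules per DOPG, so there is ample capacity to matter. Then perfluorooctanol disrupts the interface and may help dissolve lipid, and whatever stays with the oil is discarded.

If both lipids were lost equally, counting particles would compensate. But their headgroups interact differently with magnesium and Krytox, so I can't assume that. DOPG could be held back through magnesium bridges, or DOPC could be extracted through its choline group, leaving the vesicles richer in DOPG. I can't tell the size or direction of any shift, and polybasic binding can depend steeply on anionic lipid content.

Would anything you're checking reveal it? Vesicles with quite different compositions can all be unilamellar and 500 nm across. Rhodamine reports only the labelled lipid, and three batches could reproduce the same bias. So the hoped-for result would show that these vesicles recruit most of the protein, but 15 mol% describes only the starting mixture.

The sentence isn't justified as written, then. I'd quantify DOPG as a fraction of total lipid in each released, dialysed batch, by LC-MS with standards for each lipid, and put that measured value in the sentence before moving on to the variants.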